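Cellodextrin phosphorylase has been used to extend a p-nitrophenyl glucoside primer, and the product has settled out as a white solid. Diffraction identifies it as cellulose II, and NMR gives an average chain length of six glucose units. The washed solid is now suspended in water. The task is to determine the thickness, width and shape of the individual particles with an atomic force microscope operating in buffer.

Deposit the particles on freshly cleaved mica, where they appear as rigid sheets. Graphite seems suited to the aromatic label, but gives soft, rounded, poorly tracked features. Both supports give heights near 4 nm, so a sensible height cannot validate shape or width.

Spread 60 µL at 4 mg/mL over 1 cm² and air-dry for 16 hours. Rinse with water, cover with 50 mM sodium acetate, pH 5.0, and image isolated sheets by gentle tapping. Evidence is limited and dilute, never-dried deposition is untested, so report dimensions as those of mica-bound, dried and rehydrated particles.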